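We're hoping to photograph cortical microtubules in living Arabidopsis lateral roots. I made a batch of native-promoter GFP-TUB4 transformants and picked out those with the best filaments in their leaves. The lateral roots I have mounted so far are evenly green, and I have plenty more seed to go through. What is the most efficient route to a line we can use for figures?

Remake the construct with alanine replacing Thr166, numbered from TUB4's first methionine, keeping the native promoter and N-terminal GFP. That change gives strong root microtubule labelling. The unmodified fusion stays cytosolic in roots even when leaves look excellent, so sowing more seed is unlikely to help, and boosting it with 35S impairs growth and survival. Screen roughly ten new lines directly in lateral roots, confirming filaments with a tubulin antibody. No growth defects are reported, but the evidence is qualitative, so check root length, skewing and twisting against untransformed siblings.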